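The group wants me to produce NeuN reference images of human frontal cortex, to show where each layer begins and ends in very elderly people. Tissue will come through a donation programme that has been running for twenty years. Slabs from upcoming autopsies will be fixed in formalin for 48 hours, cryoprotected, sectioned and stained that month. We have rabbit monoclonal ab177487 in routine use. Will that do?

Twenty years is the figure that catches my eye, so I should ask what it measures. The trouble with this antibody comes when cortex spends five or more years in formalin, after which hardly any neurons label, although mouse monoclonal ab104224 still reveals them. That outcome is not uniform across laboratories, and if I were opening the programme's earliest jars I would test both antibodies on them beside a short-fixation control.

But the twenty years belong to the programme. My slabs will leave the fixative after two days, so prolonged storage has no chance to affect them. The donors' advanced age adds nothing to their time in formalin, and every specimen will follow the same schedule.

What the job needs is ordinary care. I'll cut perpendicular to the pial surface so that the layers are not distorted, carry out our standard citrate retrieval, and run a known positive section and one without primary. Then I'll stain the series with ab177487 as usual and photograph the layers.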